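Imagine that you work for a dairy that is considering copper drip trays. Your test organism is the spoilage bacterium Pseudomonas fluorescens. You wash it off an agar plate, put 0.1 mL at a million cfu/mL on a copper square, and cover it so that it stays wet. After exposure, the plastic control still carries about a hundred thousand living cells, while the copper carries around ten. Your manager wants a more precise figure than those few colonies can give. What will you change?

Try more cells, grown exactly as before. Some of you will object that they would mop up the dissolved copper. That argument treats the metal as a fixed dose, and for E. coli it can underestimate killing by a couple of logs. The metal may keep releasing ions and kill by contact too, although that explanation is untested.

What deserves your worry is how you obtain those cells. Broth-grown E. coli is harder to kill than agar-grown, so stay with plates, suspend in 1/500 nutrient broth, and leave the timer alone. Pre-culture and time are the big levers.

Now for the arithmetic. R is log10 of the control count over the copper count, here about four. Survivors equal density times volume times ten to the minus R. A hundred million per millilitre therefore predicts a thousand survivors.

For Pseudomonas, that is only a hypothesis. Even for E. coli, the evidence is sparse and labs differ. So expose low, middle and high densities together, from three independent cultures, and regress R on log density. Accept the denser inoculum if the slope's confidence interval rules out a change that would matter to the dairy.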